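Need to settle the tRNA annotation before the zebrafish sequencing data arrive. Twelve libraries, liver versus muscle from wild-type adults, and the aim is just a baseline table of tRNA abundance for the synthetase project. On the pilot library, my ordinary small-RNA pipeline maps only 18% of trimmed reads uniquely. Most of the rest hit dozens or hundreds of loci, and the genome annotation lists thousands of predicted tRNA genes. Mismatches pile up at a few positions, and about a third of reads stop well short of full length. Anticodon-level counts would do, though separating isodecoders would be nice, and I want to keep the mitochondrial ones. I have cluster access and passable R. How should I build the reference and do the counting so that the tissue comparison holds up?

Use mim-tRNAseq, which clusters mature tRNAs, tolerates modification-induced mismatches and resolves isodecoders where possible. Your pilot looks normal: zebrafish tRNA genes are hugely duplicated, and modified bases cause both mismatches and reverse transcription stops.

1. Start with the GtRNAdb high-confidence zebrafish set and add the 22 mitochondrial tRNAs. The reference should have introns removed, CCA and the extra histidine 5′ G added, and identical sequences collapsed, which the package handles.
2. Trim adapters, process any UMIs, and keep truncated reads down to about 25 nucleotides.
3. Try cluster identities of 0.90 to 0.97 on the pilot, checking unique assignment and whether different anticodons remain merged. Then freeze the settings.
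4. Count each read once and sum by anticodon, separating initiator from elongator methionine. Report isodecoders only where reads cover distinguishing, unmodified positions.
5. Run DESeq2 on raw counts, including fish in the design if tissues are paired. Normalize cytosolic and mitochondrial counts separately, and report the mitochondrial fraction, since mitochondrial content differs between tissues.
6. Compare stop and mismatch rates between tissues for your hits, because modification differences can mimic abundance changes.

If installation is troublesome, use permissive Bowtie2 alignment against the collapsed reference, keeping reads whose best hits all share an anticodon. Avoid MAPQ filtering, which would discard many of them. Either way, comparing one tRNA across tissues is more reliable than ranking different tRNAs.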